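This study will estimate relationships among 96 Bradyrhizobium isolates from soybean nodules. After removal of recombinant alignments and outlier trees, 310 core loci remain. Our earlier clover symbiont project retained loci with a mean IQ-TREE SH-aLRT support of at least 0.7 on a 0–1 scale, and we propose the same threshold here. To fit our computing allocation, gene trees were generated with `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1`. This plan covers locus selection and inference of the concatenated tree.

We will apply the existing threshold without recalibration. An inherited cutoff becomes unsafe when scoring moves to FastTree, whose SH-like supports run so much higher that nearly all loci may pass. Our trees come from IQ-TREE. The `-fast` option shortens its search, but the supports are still SH-aLRT values under a selected model, so the threshold is being used on the statistic for which it was chosen.

1. We will confirm that all 310 runs finished and record the model chosen for each. Any interrupted run will be repeated with the same command, one locus per core.

2. Each locus will receive a score equal to the sum of its internal branch supports, divided by the number of internal branches and then by 100. Branches with zero support will be counted, since omitting them would favor poorly resolved loci.

3. Loci scoring at least 0.7 will be retained. This lies within the reasonable starting range of 0.7–0.75 for IQ-TREE.

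4. We will plot the scores and calculate the retained fraction, as a routine check on how selective the threshold is for these isolates.

5. The retained alignments will be concatenated and analyzed in IQ-TREE with model selection and several independent searches. We will present the tree with the highest likelihood.

6. We will analyze all 310 loci in the same way and list the clades that differ between the two trees. If few loci were excluded, agreement will carry little weight, because the inputs will be almost identical.

7. The report will give the program and version, models, cutoff and retained fraction together.

Selection by support has not been shown to make species trees more accurate. We will therefore publish both trees and describe any relationship that depends on the filter as uncertain.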